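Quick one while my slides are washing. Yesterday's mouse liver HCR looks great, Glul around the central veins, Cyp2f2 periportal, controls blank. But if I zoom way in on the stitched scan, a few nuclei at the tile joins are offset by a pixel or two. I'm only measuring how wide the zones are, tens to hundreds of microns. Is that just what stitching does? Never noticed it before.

Yes, that's normal stitching. Small stage errors and lens distortion at the tile edges commonly leave a pixel or two of mismatch. At typical 10x to 40x sampling, that is about a micron or two at most, which is negligible for zones tens to hundreds of microns wide and smaller than a single hepatocyte.

There's no need to rescan or restitch, so go ahead and measure. Where you draw the edge of each zone will matter much more, particularly for Cyp2f2, which fades gradually, so use the same boundary rule on every section.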